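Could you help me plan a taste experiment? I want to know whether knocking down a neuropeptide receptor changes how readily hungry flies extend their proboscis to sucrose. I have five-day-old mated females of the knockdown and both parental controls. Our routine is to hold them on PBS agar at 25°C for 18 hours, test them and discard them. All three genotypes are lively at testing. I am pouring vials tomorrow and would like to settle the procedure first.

Keep your PBS agar and run the assay as usual. The medium becomes a concern when flies are deprived for days, or when their survival is used to say how long their reserves last. They can die on PBS earlier than their stores require, and agar with the holidic diet's minerals and buffer is then the better choice. Your fast ends at 18 hours with active flies, and its only job is to make them hungry.

1. Pour all the vials from one batch, so that every genotype has the same access to moisture.
2. Move equal numbers of flies into coded vials. Stagger the starts so that each group is tested after 18 hours, and keep the incubator humidified.
3. Keep some siblings on food. They will show whether any difference depends on hunger.
4. Immobilise the flies briefly on ice, mount them, and allow an hour or two of recovery in a humid chamber. Give every group the same interval.
5. Let each fly drink water until she stops responding to it, since thirst also triggers extension.
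6. Touch the labellum with an ascending sucrose series, such as 1, 10, 100 and 500 mM, without letting her drink. Offer water between concentrations, and score only full extensions.
7. Repeat on several days with independent crosses, mixing the genotypes within each session and testing at the same time of day.
8. Plot the fraction responding against concentration. Compare genotypes using a logistic model that accounts for repeated tests of each fly and for the day.

Attribute an effect to the knockdown only if it differs from both parental controls in the same direction. In your methods, give the medium, temperature and length of the fast, and describe the outcome as sucrose responsiveness after overnight food withdrawal.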